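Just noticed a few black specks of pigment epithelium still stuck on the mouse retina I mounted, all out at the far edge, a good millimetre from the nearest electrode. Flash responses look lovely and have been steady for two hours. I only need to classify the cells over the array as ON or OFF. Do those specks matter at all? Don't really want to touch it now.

No, those specks don't matter, so leave the retina alone. A millimetre away, they won't shade the receptive field centres you're recording or affect electrode contact, and two hours of steady responses tells you the tissue is happy.

Go ahead with the classification. Full-field steps of about 2 seconds on and 2 seconds off, repeated 20 to 30 times, are plenty. For each sorted unit, compare the spikes above baseline after onset and offset, and keep an ON-OFF category for cells that respond to both.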